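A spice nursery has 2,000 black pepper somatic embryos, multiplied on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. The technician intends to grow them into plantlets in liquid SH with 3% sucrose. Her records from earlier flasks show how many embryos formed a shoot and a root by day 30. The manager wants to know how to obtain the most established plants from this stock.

Every established plant has passed two stages. From N embryos, a fraction c converts, and a fraction s of those survives hardening. Therefore:

Established plants = N × c × s.

The records measure only c. Survival depends on root quality, which a count of rooted plantlets misses, and in pepper that quality depends largely on the conversion sugar. Sucrose leaves taproots weak. If four fifths convert and half survive, 2,000 embryos give just 800 plants. Glucose builds thick, branched taproots and can bring both fractions close to one, roughly doubling output.

It follows that the technician should substitute 30 g/L glucose for all the sucrose at conversion, using hormone-free liquid SH at pH 5.8. She should shake the cultures at 25°C under 16-hour days, refresh the medium midway through the 30 days, then pot well-rooted plantlets directly and bag them for 15 days.

Because few varieties have been examined, she should first measure c × s locally in at least three flasks per sugar, also grading root thickness, branching and glassiness.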